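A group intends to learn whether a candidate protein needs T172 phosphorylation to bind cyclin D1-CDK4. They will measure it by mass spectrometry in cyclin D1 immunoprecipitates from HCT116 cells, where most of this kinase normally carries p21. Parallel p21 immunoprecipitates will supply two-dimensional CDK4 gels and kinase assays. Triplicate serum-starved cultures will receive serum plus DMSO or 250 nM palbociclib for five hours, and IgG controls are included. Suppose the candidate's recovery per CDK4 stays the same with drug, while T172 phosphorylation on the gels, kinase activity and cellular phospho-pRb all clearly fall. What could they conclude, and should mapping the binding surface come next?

The mass spectrometer registers how much candidate comes down with cyclin D1, relative to CDK4. The gels register the phosphorylated share of the CDK4 that comes down with p21. To conclude that binding does not need T172 phosphorylation, the group must know that the complexes offered to the candidate actually lost their phosphate.

The IgG controls address nonspecific recovery, triplicates show the scatter, and normalizing to CDK4 handles differences in yield. But do the two antibodies collect the same complexes?

In untreated cells they largely do, since most of the kinase carries p21. Nothing shows that this survives treatment. Palbociclib binds CDK4 itself and could change which partners it keeps, so phosphorylated cyclin D1-CDK4 might persist, or even accumulate, without p21. The p21 precipitate would then lose phosphorylation while the cyclin D1 precipitate retained it. A candidate that strictly required the phosphate could be recovered unchanged, especially if it preferred the p21-free minority all along.

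Do the other readouts close that gap? The kinase assays use the same p21 precipitates, so they miss the same complexes. Cellular phospho-pRb should fall whenever palbociclib occupies the ATP site, whether or not T172 is phosphorylated. All three measures could therefore drop without any loss of the form the candidate needs.

They could conclude that the candidate's association survives five hours of palbociclib, while p21-bound CDK4 loses phosphorylation. Independence from T172 remains unshown, and mapping designed around it could use the wrong form of the kinase.

I would hold the mapping and run the two-dimensional CDK4 gels on the cyclin D1 precipitates themselves, with and without drug. If phosphorylated CDK4 is nearly gone there, leaving too little to plausibly account for the unchanged recovery, independence becomes the reasonable reading and mapping should proceed. If a substantial amount remains, the drug has not tested the question, and they should compare binding to wild-type and T172A CDK4 complexes instead.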